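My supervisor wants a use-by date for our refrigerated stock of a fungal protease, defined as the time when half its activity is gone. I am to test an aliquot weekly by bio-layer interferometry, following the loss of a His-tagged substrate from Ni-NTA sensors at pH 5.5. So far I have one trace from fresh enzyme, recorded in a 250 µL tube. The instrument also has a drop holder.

The date depends on dead enzyme reading zero. In a tube at this pH, substrate leaches off the nickel, so old stock would look too active. Net leaching essentially stops in a 4 µL drop, so I will redo the fresh reference that way.

Using one buffer at 2200 rpm, I will take a 30-second tube baseline, load to saturation in a drop (trying 14 µM for 60 seconds), and wash for 60 seconds in a tube without waiting for flatness. Next comes a 30-second wash in a fresh drop, which should settle level. I will replace it with 4 µL of enzyme and fit the linear part at about 2 to 10 seconds.

My rate is −Δsignal/Δtime minus the drop blank, never the tube drift. With equal loading and enzyme in the proportional range, the use-by date falls where that rate halves.

Evidence for stable drops is limited, so I will check buffer and inactivated enzyme each week, keeping drops under five minutes. Falling blanks would mean changing the capture chemistry.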